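How often is "off" really off? I've been reading about flies in which a drug-stabilised repressor should postpone gene knockdown until adulthood. At 25°C some knockdown gets through, so adults can emerge already damaged, and the damage gets assigned to the wrong stage of life.

Then there are enzymes that grip an iron-sulfur cluster with three cysteines. Remove one, rebuild the cluster chemically, and plenty of activity can remain, probably because abundant ingredients compensate for the poorer grip. Both times, a partial loss gets recorded as a total one.

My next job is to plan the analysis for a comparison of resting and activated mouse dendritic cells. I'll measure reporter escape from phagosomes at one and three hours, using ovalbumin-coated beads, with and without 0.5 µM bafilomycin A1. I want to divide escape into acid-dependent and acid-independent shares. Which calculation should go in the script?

Any subtraction would make a suppressed condition my definition of nothing. If activity lingers there, its effects land in the wrong column. Bafilomycin is my repressor or missing cysteine, and escape driven by lingering acidity would be counted as acid-independent. That share would read high, perhaps by different amounts in the two cell states.

This dose can indeed leave dendritic cell phagosomes slightly acidic, probably enough to account for escape that vanishes in ammonium chloride. Labs disagree, so I need to check both states myself.

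I'll run pHrodo beads across the three hours, comparing each treated sample with its starting signal. I'll also include ammonium chloride throughout, at the lowest concentration that stops the rise, remembering that it disturbs trafficking too. Unless neutralisation is verified and both treatments agree, the script will label that column "escape remaining in bafilomycin", and I'll claim at most that it doesn't need strong acidification.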